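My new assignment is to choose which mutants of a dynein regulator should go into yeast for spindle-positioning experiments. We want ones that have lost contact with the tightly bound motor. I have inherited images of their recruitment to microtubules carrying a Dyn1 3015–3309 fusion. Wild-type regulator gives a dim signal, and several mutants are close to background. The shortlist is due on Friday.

I cannot choose strains from these images. That fusion has the weak stalk register, four residues away from 3019–3309, and may suppress recruitment enough to make mild defects look complete.

I will graft Dyn1 3097–3220 directly onto the helices of seryl-tRNA synthetase and check for a microtubule Kd near 1 µM. Should the regulator need the stalk, I will instead use the 3019–3309 fusion, disulfide-linked through K3077C/A3250C, without reductant. Only after comparing mutants with wild type at matched dynein occupancy will I draw up the shortlist.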